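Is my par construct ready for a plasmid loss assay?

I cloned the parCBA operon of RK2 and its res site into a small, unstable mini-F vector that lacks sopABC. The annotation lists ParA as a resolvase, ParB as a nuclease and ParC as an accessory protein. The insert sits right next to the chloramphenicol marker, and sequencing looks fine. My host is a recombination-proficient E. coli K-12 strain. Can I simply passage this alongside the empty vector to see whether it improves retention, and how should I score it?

Best answer: A quick verdict based on the gene names would label this a type IA partition cassette and send you off to rebuild a perfectly suitable plasmid.

In type IA systems, ParB loads at parS and spreads into neighboring DNA, where it can shut down a marker or replication gene. The remedy there is a lac operator on either side, plus lacIq on the vector so that enough LacI binds to hold ParB back. Your ParB, though, is a nuclease that happens to share the name. The operon helps by resolving plasmid multimers into monomers, and it has no spreading protein to confine. Go ahead with your comparison as follows.

1. Run a short pilot to make sure the empty vector really does disappear quickly from this particular strain.
2. Pick three separate transformants per plasmid and grow them overnight with chloramphenicol.
3. Plate dilutions on plain LB agar for your starting point, aiming for 100 to 200 colonies per plate.
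4. Transfer 5 microliters of each culture into 5 milliliters of drug-free LB and grow it to saturation. That is roughly ten doublings. Do this four times in all.
5. Plate on plain agar again after rounds two and four, which gives you generations 20 and 40.
6. At every time point, replica plate onto chloramphenicol. Divide the number of colonies that grow by the number on the master plate to get retention.
7. Compare the two plasmids at each time, showing all three cultures as well as their mean.

If your construct is reliably retained better, the module stabilizes this vector in this host. If it is not, report that you detected no stabilization. Bear in mind that a resolution system can only prevent the share of plasmid loss that multimers cause.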